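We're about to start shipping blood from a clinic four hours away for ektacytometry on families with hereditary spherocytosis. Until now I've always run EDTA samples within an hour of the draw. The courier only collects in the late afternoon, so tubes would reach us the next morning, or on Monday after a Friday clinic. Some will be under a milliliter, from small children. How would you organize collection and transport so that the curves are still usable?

I'd ship EDTA whole blood at 2 to 8°C and run it the next morning, aiming for within 48 hours. Move Friday draws to Monday through Thursday, or book a dedicated courier, since storage changes can blur mild spherocytosis.

Use an insulated box with a temperature logger and refrigerated packs, as freezing ruins samples. Include a healthy, unrelated control drawn at the same session, plus fresh smears, draw times and transfusion histories. For children, fill 0.5 mL EDTA microtubes to the mark, because excess EDTA shrinks cells. An osmoscan typically needs about 200 microliters.

Before starting, run a few local control and patient samples fresh and after 24, 48 and 72 hours refrigerated, including microtubes, bringing each to room temperature first. That sets your cutoff and shows whether Friday samples are usable.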